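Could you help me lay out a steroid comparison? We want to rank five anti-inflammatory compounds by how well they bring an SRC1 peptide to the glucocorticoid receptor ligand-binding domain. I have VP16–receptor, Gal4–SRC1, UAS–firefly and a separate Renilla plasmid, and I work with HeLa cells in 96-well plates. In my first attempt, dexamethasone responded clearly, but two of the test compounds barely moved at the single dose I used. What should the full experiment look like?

Your four plasmids are enough, so go ahead with a standard dose-response experiment. I did check which receptor you are using. With FXR, and possibly other partners of RXR, weak ligands can falsely appear inactive unless RXR is cotransfected, despite Gal4 providing the DNA binding. The glucocorticoid receptor does not depend on RXR, so you have no reason to add it.

1. Seed the cells in medium containing charcoal-stripped serum, which limits background from serum steroids.

2. Transfect from one master mix. Keep the amounts that already worked, or start each well with 50 ng UAS–firefly, 5 ng VP16–receptor, 5 ng Gal4–SRC1 and 1 ng Renilla.

3. Prepare two control mixes, replacing the receptor fusion with empty VP16 vector in one and the coactivator fusion with Gal4 alone in the other. Keep total DNA equal.

4. After 24 hours, apply a dilution series of each compound, for example from 0.1 nM to 10 μM, in triplicate. Put vehicle and a dexamethasone series on every plate, and match the solvent concentration throughout.

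5. Measure both luciferases 24 hours after dosing. Flag doses at which Renilla drops sharply or the cells look unhealthy.

6. Work out firefly/Renilla for every well and divide by the average vehicle ratio for that mix. Confirm that induction requires both fusions.

7. Repeat on three separate days. Fit the curves, and report both the half-maximal concentration and the maximum relative to dexamethasone. Do not quote a half-maximal concentration for a curve that never levels off.

If your two quiet compounds stay flat while dexamethasone responds and the cells remain healthy, accept the result. Report that they give little or no recruitment of this SRC1 peptide over the tested range, and place them last in your ranking.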